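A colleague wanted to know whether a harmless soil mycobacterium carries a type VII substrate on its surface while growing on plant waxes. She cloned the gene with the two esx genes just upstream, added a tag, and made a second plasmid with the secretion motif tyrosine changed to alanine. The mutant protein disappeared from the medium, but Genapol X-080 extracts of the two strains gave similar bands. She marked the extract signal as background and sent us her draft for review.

Reporting no surface protein would discard a signal that may be real. A motif mutation can stop release into the medium while leaving detergent extractability intact, so her mutant does not define background.

She should delete both esx genes from the plasmid, keeping the promoter and the substrate's ribosome-binding site, coding region, intact motif and tag. This can remove both signals while the protein is still made. She should then blot whole cells, supernatant, extract and extracted pellet from the parent and deletion strains. A lysis marker will reveal leakage, and a native surface protein will show that extraction and general export still work.

The control passes if the cells contain readily detectable substrate and both the extract and supernatant lack it. Extra accumulation inside is unnecessary. If the extract band remains, chromosomal esx copies, pair-independent export or nonspecific extraction could explain it, and a secretion system mutant comes next.

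Evidence for this choice is thin, so those blots must establish it in her organism. She should also immunostain intact bacteria before claiming exposure.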